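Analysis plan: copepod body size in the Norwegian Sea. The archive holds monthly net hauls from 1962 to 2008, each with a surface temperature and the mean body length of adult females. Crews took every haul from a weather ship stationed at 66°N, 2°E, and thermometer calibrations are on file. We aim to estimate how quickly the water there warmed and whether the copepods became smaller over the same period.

Long shipboard records can give misleading temperature trends when sampling positions move over the decades. A route that creeps toward colder water can cancel or reverse the warming signal, even in a model that includes latitude and month. These hauls all came from one station. That bias is roughly the spatial temperature gradient multiplied by the drift in position, and the drift here is zero. We will therefore use a standard time series analysis.

1. We will fit temperature = month effect + b × year + error, and report 10 × b as the change per decade. Position needs no term because it does not vary.

2. We will fit the same model to mean female length.

3. We will inspect residuals for curvature and serial correlation, and use autoregressive errors where needed to obtain confidence intervals.

4. We will regress length on temperature with month effects, reporting the result as an association because food supply may also have changed.

The conclusions will describe the water and copepods at this station.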